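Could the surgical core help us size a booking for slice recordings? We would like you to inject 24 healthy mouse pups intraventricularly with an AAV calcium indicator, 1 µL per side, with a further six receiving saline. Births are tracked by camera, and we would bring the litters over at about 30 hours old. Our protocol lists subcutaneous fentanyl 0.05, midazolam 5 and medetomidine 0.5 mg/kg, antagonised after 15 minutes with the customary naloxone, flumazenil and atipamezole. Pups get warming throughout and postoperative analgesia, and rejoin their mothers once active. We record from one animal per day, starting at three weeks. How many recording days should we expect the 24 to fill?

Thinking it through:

What sets the number of days? Each usable animal fills one, so 24 is the ceiling. The saline pups add nothing to that count.

Is the injection likely to cost many? I doubt it. One microlitre per side is a routine neonatal volume, and three weeks is usually enough for expression. I would allow for a few missed ventricles. What about chilling or rejection? Continuous warming and returning only active pups make both less likely.

Does the anaesthetic suit this age? Here I hesitate. These are standard adult doses, and a pup at 30 hours is barely past its first day. Its breathing control, liver metabolism and kidney clearance are immature. All three drugs can depress breathing or circulation, and medetomidine slows a heart that depends heavily on rate for its output.

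Doesn't reversal solve that? Perhaps only for a while. Naloxone and flumazenil are short acting, and the sedatives could outlast them. A pup could look active, go back to the nest, and then stop suckling or breathing well. Warming would not prevent that. The saline group would share the risk, so I would expect any losses to appear in both groups, possibly hours later.

How sure am I? I am inferring from physiology and cannot give a dependable death rate. Still, I think heavy losses are plausible, even most of a litter. Tolerance should improve with age, but I would not assume it at 30 hours.

So what would I book? As written, I would not count on even 12 days. I would agree a change to brief isoflurane with your veterinarian, keeping the age, warming and analgesia. I would then follow one litter for several days before injecting the rest. With that change, I would provisionally expect about 20 recording days.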